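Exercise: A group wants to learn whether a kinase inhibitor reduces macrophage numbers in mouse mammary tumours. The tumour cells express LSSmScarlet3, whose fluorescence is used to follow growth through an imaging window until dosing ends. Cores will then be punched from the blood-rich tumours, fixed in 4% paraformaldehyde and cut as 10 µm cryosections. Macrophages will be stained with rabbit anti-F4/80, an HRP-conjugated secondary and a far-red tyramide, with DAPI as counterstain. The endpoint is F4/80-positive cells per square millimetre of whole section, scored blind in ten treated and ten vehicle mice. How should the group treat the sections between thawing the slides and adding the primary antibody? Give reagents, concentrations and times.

The tumours are blood-rich and detection depends on HRP. Haemoglobin and leukocyte peroxidases can remain active after paraformaldehyde fixation and deposit tyramide without any antibody. If the inhibitor changes haemorrhage or neutrophil infiltration, that background could mimic or conceal a treatment effect, even with blind scoring. A peroxide quench is therefore needed.

Peroxide might damage LSSmScarlet3, but the reporter has finished its job when dosing ends. The denominator is whole-section area, so no fluorescent tumour boundary is required. Surviving reporter should also contribute little under far-red excitation, so I need neither preserve nor bleach it.

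Strong peroxide can foam in bloody tissue and lift 10 µm cryosections, which favours a moderate concentration on well-dried, charged slides. Methanol could harm a surface epitope, so I prefer an aqueous solution.

The primary is rabbit, making mouse-on-mouse blocking unnecessary with a cross-adsorbed secondary. There is no biotin in the detection system to justify an avidin block. Fixed cryosections usually stain for F4/80 without heat retrieval, which would add a risk of tissue loss.

I would air-dry the thawed slides for 30 minutes at room temperature, wash three times for 5 minutes in PBS, and quench in fresh 1% hydrogen peroxide in PBS for 20 minutes. After three more 5-minute PBS washes, I would block for 60 minutes at room temperature in PBS containing 5% normal serum from the secondary's host species, 1% BSA and 0.1% Triton X-100. I would then drain the slides and add the primary in that buffer, treating both groups identically. I am confident this suits the endpoint, although complete quenching is only an expectation. As the one check, I would first take a particularly bloody section through the whole procedure without primary antibody, confirming that red cells and granulocytes stay dark before staining the cohort.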